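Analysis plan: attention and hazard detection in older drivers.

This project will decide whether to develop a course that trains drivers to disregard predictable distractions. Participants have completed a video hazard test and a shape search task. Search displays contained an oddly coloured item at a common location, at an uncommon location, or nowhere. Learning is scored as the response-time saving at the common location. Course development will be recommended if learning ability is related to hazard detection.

A simple correlation will not decide the recommendation, because easily captured drivers have more interference to save, and capture itself may predict hazard scores (Y).

**Scores.** Correct-trial means will give S = uncommon − common and C = uncommon − no distractor, using disjoint uncommon-location trials.

**Reliability.** For S, C and Y, we will average 5,000 random split-half correlations, splitting within conditions, and apply 2r/(1+r). A handful of extreme drivers can create apparent consistency, so we will repeat this without bivariate outliers on the odd–even plots (minimum covariance determinant, squared distance above 13.8).

**Association.** We will report intervals for the raw correlation and for

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Because noisy capture scores leave residual confounding, our primary estimate will use posterior draws from a hierarchical model of all three conditions and Y.

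**Decision.** Development will be recommended only if the association withstands both adjustment and outlier removal. If adjustment eliminates it, we cannot distinguish learning from distractibility. A null with near-zero reliability will be recorded as inconclusive.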